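When one number summarises things that behave differently, real changes shrink or vanish.

A resistance gene can largely prevent yellowing in a virus-infected plant while its leaves curl as before. A single severity rating is dominated by the curling, so the gene appears to offer little protection.

An additive can raise a bacterial culture's maximal growth rate while lowering its apparent affinity for nutrients. The observed rate depends on both and may hardly move. Both assays become informative once their ingredients are scored apart.

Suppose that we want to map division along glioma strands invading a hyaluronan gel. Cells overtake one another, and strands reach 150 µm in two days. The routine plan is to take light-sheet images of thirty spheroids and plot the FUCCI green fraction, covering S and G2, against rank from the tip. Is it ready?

Green is a composite too. S cells could mask a frontal excess of G2, as curling masks improved colour, or offset it, as affinity offsets rate. We would then call division uniform when it favours the tip.

In carcinoma strands, cells can replicate towards the back and advance in G2, so leaders can divide most with the lowest EdU labelling. The evidence across laboratories is mixed, and for this culture it is only a possibility. Add these checks first.

1. Score S by EdU, mitosis by phospho-histone H3, and G2 by cytoplasmic cyclin B1 without phospho-histone H3.
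2. Plot each by rank, alongside G2/S. A ratio climbing towards the tip suggests drift.
3. Give EdU for 15 to 120 minutes and fix immediately. Drift should put older, unlabelled G2 cells ahead of labelled ones.
4. Film strands and count divisions per cell-hour at each position.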